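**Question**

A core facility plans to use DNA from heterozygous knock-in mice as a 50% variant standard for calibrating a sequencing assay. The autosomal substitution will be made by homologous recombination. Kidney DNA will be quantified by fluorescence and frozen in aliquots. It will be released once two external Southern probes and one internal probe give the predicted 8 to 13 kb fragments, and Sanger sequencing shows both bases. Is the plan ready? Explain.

**Model answer**

The release tests look independent, but each asks only whether a local sequence is present. A fault invisible to that question passes them all, however many are added. Antibodies from separate companies can similarly agree on an incorrect protein band, probably because they bind overlapping regions and cross-react alike.

The invisible fault here is a tandem duplication made during targeting. If it reaches beyond the diagnostic sites, the targeted chromosome gives both normal and mutant signals, just as a heterozygote should. The standard would contain one mutant copy in three, or about 33%. Labelling it 50% would inflate the variant fractions calibrated against it.

The plan is therefore not ready, since the right fragments and two bases do not show that one allele was replaced. Peak heights are too imprecise to decide, and the assay being calibrated cannot certify its own standard. Add digital PCR for both versions and a reference locus, alongside wild-type DNA. Release the material only if it has two copies in total, at a normal-to-mutant ratio of 1:1. Three copies at 2:1 disqualify it.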